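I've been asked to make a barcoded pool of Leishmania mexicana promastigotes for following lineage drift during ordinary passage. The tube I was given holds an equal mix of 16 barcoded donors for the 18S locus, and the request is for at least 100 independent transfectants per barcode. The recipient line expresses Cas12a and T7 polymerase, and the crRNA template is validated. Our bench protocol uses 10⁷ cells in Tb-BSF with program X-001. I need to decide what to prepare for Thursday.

There are only 16 barcodes in this tube, so my target is 16 × 100 = 1,600 transfectants. With the site cut, I can expect Tb-BSF to give about one per 1,400–2,000 cells. A normal load of 10⁷ should therefore yield around 5,000–7,000, or at least 300 per barcode on average.

Delivery becomes the bottleneck when thousands of variants each need hundreds of founders. For that job I would buy the Lonza Basic Parasite Nucleofector kit and load 10⁸ cells per cuvette, since it adds about 20-fold to the efficiency that cutting alone provides. My pool already has about a threefold margin, so the homemade buffer will do.

On Thursday I'll run one ordinary cuvette with the donor mix and crRNA template, then start donor selection after six hours while keeping Cas12a selection on. The expected rate is approximate, so I'll plate a limiting dilution before the cells multiply to confirm the founder count. Once the culture is established, I'll sequence it to check that all 16 barcodes are reasonably balanced.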